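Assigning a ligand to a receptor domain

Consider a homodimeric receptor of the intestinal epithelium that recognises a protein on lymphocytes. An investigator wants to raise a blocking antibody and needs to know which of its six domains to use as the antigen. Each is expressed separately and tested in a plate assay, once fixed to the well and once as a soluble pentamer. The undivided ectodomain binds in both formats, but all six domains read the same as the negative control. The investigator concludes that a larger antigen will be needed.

That conclusion is premature. A domain removed from a homodimer can fail in both plate formats yet show almost undiminished affinity by surface plasmon resonance. Before building longer or dimerised constructs, immobilise all six domains, alongside equimolar undivided ectodomain and a tag reference. Inject freshly gel-filtered monomeric ligand across 0.1 to 10 times the intact KD. Specific, saturable binding of comparable affinity identifies the main site, regardless of the plate result. Such recovery is sparsely documented and is not assured. If every domain fails again, assess folding and oligomeric state, then try adjacent pairs and forced dimers.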